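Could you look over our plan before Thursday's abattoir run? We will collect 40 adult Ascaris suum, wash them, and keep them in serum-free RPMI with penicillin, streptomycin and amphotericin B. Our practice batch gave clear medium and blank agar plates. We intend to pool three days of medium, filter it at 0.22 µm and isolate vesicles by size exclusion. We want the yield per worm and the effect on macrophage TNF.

You could end up crediting the worms with particles and cytokine responses that come from mycoplasma. These wall-less bacteria can survive your washes and drugs, leave agar blank, cross the filter and elute with vesicles. They stimulate TLR2 but are invisible to endotoxin assays.

1. Add ciprofloxacin from the first wash. Use 0.9% saline at 37 °C with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Give four 15-minute washes, then three one-hour washes, each in fresh solution.
2. Keep all four drugs in the RPMI at half strength, renewing it daily for up to three days.
3. Test every harvest by mycoplasma PCR and plating, and pool only those passing both. Your practice batch's status is unknown until you test retained medium.
4. Measure final endotoxin, report counts as particles, and include vesicle-only wells, vesicle-depleted fractions and processed worm-free medium.

Keep your column, since changing the separation will not solve this. The doses rest on limited evidence, so check for drug effects by comparing motility and vesicle activity with and without ciprofloxacin.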